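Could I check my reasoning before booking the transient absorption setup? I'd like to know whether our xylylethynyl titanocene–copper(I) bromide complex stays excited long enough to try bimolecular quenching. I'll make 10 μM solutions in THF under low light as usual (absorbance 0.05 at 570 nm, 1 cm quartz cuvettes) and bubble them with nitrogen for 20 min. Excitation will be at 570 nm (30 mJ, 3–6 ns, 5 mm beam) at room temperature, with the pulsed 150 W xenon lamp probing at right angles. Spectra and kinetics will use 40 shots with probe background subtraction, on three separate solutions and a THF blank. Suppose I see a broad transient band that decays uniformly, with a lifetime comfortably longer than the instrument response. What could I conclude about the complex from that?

The obvious reading is that you're watching a single excited state relax, and that its decay time is the lifetime available for quenching.

What could undo that is decomposition, since 30 mJ is a hefty pulse for a compound you handle in low light. Roughly, the beam covers 0.2 mL, or 2 nmol of the 30 nmol in a 3 mL sample. There are enough photons to excite most of those molecules, but a state that outlasts the pulse is populated only about once per shot. Forty shots then average about three excitations per molecule across the cuvette, so even a 1% decomposition yield would cost only around 3%. More tellingly, a stable photoproduct or permanent bleach would leave an offset, and a mixture of species would generally change the band's shape as it decayed. A band falling uniformly to baseline, repeated in three solutions and absent from the blank, fits neither. Losing a little complex would lower the amplitude without changing a first-order lifetime.

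As for quenching, diffusion in THF allows roughly 10¹⁰ M⁻¹ s⁻¹. With a 50 ns lifetime, about 2 mM of an efficient quencher would halve it, and with 1 μs, about 0.1 mM would. Slower quenchers will need proportionally more.

So the obvious reading holds. You could conclude that the complex has an excited state, plausibly a charge-transfer triplet, that lives long enough to try bimolecular quenching. Book the setup.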